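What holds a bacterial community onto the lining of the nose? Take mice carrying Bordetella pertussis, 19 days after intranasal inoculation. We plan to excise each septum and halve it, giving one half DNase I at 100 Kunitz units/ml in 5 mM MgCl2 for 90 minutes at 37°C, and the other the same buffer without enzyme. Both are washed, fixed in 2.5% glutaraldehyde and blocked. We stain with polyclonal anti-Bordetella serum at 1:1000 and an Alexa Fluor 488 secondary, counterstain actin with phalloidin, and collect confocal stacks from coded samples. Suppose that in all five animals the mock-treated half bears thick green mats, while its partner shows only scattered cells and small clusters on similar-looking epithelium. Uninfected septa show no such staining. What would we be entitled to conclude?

We see the bacteria only through an antibody applied after the enzyme, so a loss of green could in principle mean a loss of staining. Could the mats still be there, with DNase having removed what the antiserum recognises?

For that to happen, most of the antibody binding would have to depend on DNA. A polyclonal anti-Bordetella serum recognises many surface components, including lipooligosaccharide and outer membrane proteins, and these are not substrates for DNase I. If anything, clearing DNA from around the cells should give antibodies better access. The images point the same way. Single cells and small clusters remain visible on the treated halves, so bacteria exposed to the enzyme still bind the serum. Damage to antigens would be expected to leave dimmer mats of the same shape, whereas we find that the mats themselves have gone. We can set this explanation aside.

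The rest of the comparison is well matched. Each animal supplies its own control, which accounts for differences in colonisation between mice. Both halves undergo the same incubation, washing and fixation, so handling does not explain the loss. The epithelium looks similar, which argues against the bacteria having left with a shed cell layer. Uninfected septa show that the green mats are not tissue background, and coding the samples protects against biased imaging. The same large difference in all five pairs is hard to attribute to patchy colonisation.

We would be entitled to conclude that extracellular DNA is an important structural component of established B. pertussis communities on the mouse nasal septum, and that digesting it in excised tissue releases most of their bulk. The experiment does not tell us whether that DNA comes from bacteria or host, and the remaining cells may be attached by other means. At day 19, however, the thick mats depend on DNA to stay together and in place.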